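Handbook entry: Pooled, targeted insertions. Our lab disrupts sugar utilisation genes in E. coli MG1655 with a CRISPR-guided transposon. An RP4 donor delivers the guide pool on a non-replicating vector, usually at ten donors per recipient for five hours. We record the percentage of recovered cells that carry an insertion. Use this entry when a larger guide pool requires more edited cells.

1. Resist simply adding donors. Ordinary suicide vectors lack entry exclusion, so recipients are mated repeatedly and can die, which is called lethal zygosis.
2. Put RP4 trbK inside the transposon, with a promoter and ribosome-binding site active in the recipient. It limits further mating only if it reaches that cell. It also persists and may affect fitness or later matings. Backbone placement avoids this but is unproven, so compare both if neutrality matters.
3. Remove or methylate restriction sites and avoid CRISPR targets in the vector, because destroyed DNA cannot protect.
4. Mate with and without trbK at 1:1, 10:1 and your intended ratio, in triplicate. Fix recipient input and time so that counts are comparable.
5. Counterselect donors and count total and edited recipients, since percentages hide deaths. Divide totals by a donor-free control to obtain survival. A decline with donor excess that trbK reverses indicates lethal zygosis.
6. Choose the condition giving the most edited cells per mating. Reduce ratio or time if losses persist, then tune transposase expression, because protection alone may only prevent losses.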